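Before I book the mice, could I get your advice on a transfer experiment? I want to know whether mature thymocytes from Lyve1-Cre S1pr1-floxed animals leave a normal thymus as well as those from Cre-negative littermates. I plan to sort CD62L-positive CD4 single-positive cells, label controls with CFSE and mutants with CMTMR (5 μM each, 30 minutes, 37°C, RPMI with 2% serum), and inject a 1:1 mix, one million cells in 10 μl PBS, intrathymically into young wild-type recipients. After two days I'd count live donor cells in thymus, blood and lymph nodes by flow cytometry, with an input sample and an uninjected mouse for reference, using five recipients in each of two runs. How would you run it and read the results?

I first ask what differs between the two donor populations once they share a wild-type thymus. The stroma and S1P gradient are the same, so any difference travels with the cells. Although Lyve1-Cre is usually used for lymphatic endothelium, it can also recombine in blood lineages, so the thymocytes may themselves lack S1PR1. I would save some sorted cells to measure deletion.

Then I consider the dyes, since each is tied to one genotype. Either can cost some viability, but these are ordinary labelling conditions, and two days is short for largely nondividing cells. To mimic an exit defect, a dye would have to enrich its cells in the thymus while depleting them outside it. Simple toxicity would lower them everywhere. I would expect any bias to be small beside the effect of losing S1PR1, and swapping dyes in the second run checks it at no extra cost in mice.

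I also wonder about the sorting antibody, because the usual anti-CD62L clone, MEL-14, can block lymph node entry. It affects both genotypes, and receptor turnover should lessen it over two days, so it mainly threatens cell yield. Adding spleen, where entry does not need CD62L, covers this and supplements the few events likely in blood.

I would book the mice and run it essentially as planned, with the dye swap and spleen added. For each recipient, I would divide the mutant-to-control ratio in each tissue by the input ratio and also record absolute counts. Ratios near one throughout, with controls clearly reaching the periphery, mean comparable exit. A ratio above one in thymus and below one in blood, spleen and nodes means a cell-intrinsic exit defect, which is what I would expect if deletion is substantial. Low ratios everywhere point to poorer survival instead.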